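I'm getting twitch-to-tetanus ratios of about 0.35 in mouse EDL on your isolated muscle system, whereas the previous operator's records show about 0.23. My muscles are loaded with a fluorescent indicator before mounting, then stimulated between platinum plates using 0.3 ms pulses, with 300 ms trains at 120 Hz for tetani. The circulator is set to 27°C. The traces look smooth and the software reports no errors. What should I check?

Check the temperature beside the muscle first. The chamber can run several degrees below the circulator, and cooling raises EDL twitch force relative to tetanus. Slower contraction and relaxation than in the old records would support this.

Then compare absolute forces. If tetani are low, reset optimal length, confirm that current is supramaximal, and run a force-frequency curve to 200 Hz, lengthening the train if force is still rising. A perfectly flat ceiling shared across muscles suggests clipping, which may raise no error, so reduce the gain.

If those pass, compare a loaded muscle with its freshly mounted partner, then try vehicle alone. If you inject the indicator, the needle itself may lower tetani more than twitches, so test a dry pass and, if that reproduces it, use fewer or shorter passes. Solvent or a poorly oxygenated incubation can also alter force. Load with oxygenation at resting length, minimize DMSO, and wash for 20 to 30 minutes. Always record twitches before tetani, which potentiate them for minutes.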